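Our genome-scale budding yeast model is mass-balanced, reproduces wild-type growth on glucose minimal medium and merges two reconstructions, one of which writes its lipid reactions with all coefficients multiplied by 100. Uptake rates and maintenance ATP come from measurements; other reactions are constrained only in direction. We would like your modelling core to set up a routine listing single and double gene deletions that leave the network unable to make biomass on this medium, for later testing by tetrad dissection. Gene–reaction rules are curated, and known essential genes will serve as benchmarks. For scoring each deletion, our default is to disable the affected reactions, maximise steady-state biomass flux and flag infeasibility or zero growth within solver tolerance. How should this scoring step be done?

The first thing to settle is whether your two reconstructions are scored on equal terms. Multiplying every coefficient in a reaction by 100 simply divides the flux needed for the same conversion by 100. That would matter with finite capacity limits, or with a score that minimised total flux or distance from wild-type fluxes. Your internal reactions are constrained only in direction, and a deletion sets flux to zero, so the scaling leaves maximum biomass mathematically unchanged.

A solver works to finite precision, however, and the scaled fluxes will be small. For illustration, a minor lipid required at 0.0001 mmol/g, at a growth rate of 0.3 per hour, needs a scaled flux of only 3 × 10⁻⁷. A feasibility tolerance of 10⁻⁶ could accept that much flux through a supposedly closed reaction and hide a lethal deletion. Automatic scaling and presolve may prevent this, and a tolerance of 10⁻⁹ puts such a flux several hundredfold above the limit. This calls for a solver setting, with no evident need for exact arithmetic or a different score.

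Because maintenance ATP is compulsory, some deletions may leave no feasible solution, while others will meet maintenance but fail to make a biomass precursor. Both mean that the network cannot grow, and your rule catches both. Maximisation also suits your question, since it asks whether any growth is possible without requiring that a real mutant grow optimally. A cutoff at some fraction of wild-type growth would mix slow growers into the list.

Your curated rules handle isoenzymes and complexes when evaluated with both genes of a pair absent. Regulation, spore germination and requirements missing from the biomass equation may still make real cells disagree with the network, but your benchmarks and tetrads are there to expose such disagreements.

We would therefore use your default, with the feasibility tolerance set to 10⁻⁹: disable the affected reactions, maximise steady-state biomass flux, and flag infeasibility or zero growth within solver tolerance.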